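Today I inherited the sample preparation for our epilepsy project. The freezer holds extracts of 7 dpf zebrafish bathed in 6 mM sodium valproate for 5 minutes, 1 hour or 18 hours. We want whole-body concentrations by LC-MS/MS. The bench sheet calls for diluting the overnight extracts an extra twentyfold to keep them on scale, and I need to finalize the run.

I should skip that extra dilution and prepare matrix standards covering tissue levels of 6–600 µM. Valproate is mostly ionized, and I expect larvae to hold merely 1–3% of the bath concentration. Longer soaking need not add more, because uptake and clearance can shift. My three times could give about 1 : 3 : 1, leaving the overnight extract as weak as the first. Diluting it might bury the signal. This pattern is not consistent across labs, so I will inject one extract per time to check before committing the rest.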